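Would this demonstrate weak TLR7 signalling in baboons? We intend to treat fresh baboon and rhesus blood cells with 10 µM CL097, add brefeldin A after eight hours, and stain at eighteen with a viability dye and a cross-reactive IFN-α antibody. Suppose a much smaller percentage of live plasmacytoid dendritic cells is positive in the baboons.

Best answer: Dead cells diluting your percentage would be the obvious objection, but you gate them out.

The harder problem is comparing two responses only after a long wait, when the faster one may have cleared. People deleting a gene that mouse sperm precursors need can underestimate their success this way, because the affected cells die before collection. In your wells, IFN-α leaves the cells for eight hours. If baboons stop sooner, you'll read brevity as weakness.

I don't know that they do, but there is a precedent. With inactivated SIV, sooty mangabeys respond strongly by two hours and fade before rhesus macaques, so they need brefeldin A at about two hours. Try 10 µg/mL at 2, 4 and 8 hours on the same promptly processed draw, and measure unblocked mRNA at those times and at eighteen. Choose the block that captures the briefer response before you compare species.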